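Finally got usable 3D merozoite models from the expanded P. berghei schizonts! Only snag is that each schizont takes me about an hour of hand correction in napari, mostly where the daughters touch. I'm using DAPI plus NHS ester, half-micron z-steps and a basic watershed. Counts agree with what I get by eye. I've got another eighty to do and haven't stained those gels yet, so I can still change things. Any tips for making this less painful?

I'd improve boundary contrast before doing the other eighty. Your counts agree, so the seeds are probably fine, but NHS ester in plain PBS gives the watershed little boundary to follow where daughters touch. Test changes on one gel piece first.

1. If you stain in plain PBS, try 10 µg/mL DyLight 488 NHS ester in 3% BSA/PBS for 2.5 hours at room temperature. In P. falciparum, BSA in the dye solution brings out parasite and nuclear membranes. Compare with a PBS piece, since it's unproven for P. berghei and whole-merozoite segmentation.

2. Alternatively, try BODIPY TR ceramide at about 2 µM overnight on the expanded gel, or the FL version if that suits your channels. It often outlines individual merozoites, although this depends on how well your fixation preserved membranes. If it's weak, try an antibody against MSP1 for the surface or GAP45 for the inner membrane complex.

3. Use one DAPI seed per nucleus and run a 3D watershed on the lightly smoothed membrane channel, inside a mask of the schizont. If nuclei merge, subtract the BSA-stained NHS channel from DAPI, checking that interiors aren't eroded. Fix the seeds in a napari points layer and rerun, which is much faster than repainting labels.

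4. Check your sampling. If half a micron is the actual stage step, try 0.2 to 0.3 µm with a high-NA objective, preferably water immersion. Supply the true voxel spacing for smoothing and distance transforms, since ignoring it causes bad splits in z.

5. If boundaries are visible but the watershed still leaks, fine-tune Cellpose on slices from the schizonts you've already corrected, including side views. Those labels are also your best fallback if the new stain fails, as they already match your current staining. A membrane-based model would need a few corrected examples with that channel.

Time the corrections on three to five schizonts, and keep one or two out of any training to check accuracy. If you're measuring volumes, compare both methods on the same sample before pooling old and new data, because a new stain or diluent can shift the boundary.

Choose fully segmented schizonts where your question allows, since daughters still budding have no complete boundary to find. And if you only need counts for most of the eighty, use the nuclear seeds and save full models for a subset.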